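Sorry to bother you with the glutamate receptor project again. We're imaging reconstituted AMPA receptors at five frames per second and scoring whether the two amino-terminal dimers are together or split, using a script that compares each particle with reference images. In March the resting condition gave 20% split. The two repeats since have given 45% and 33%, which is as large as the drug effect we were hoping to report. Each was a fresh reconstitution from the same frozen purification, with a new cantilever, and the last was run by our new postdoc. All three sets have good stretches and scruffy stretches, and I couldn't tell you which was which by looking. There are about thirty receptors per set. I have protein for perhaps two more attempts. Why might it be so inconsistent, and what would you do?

My best bet is sampling noise. If each receptor mostly stays in one state, thirty receptors at a true 33% split give a standard error of about nine percentage points, so 20%, 45% and 33% are quite compatible. Extra frames of the same receptor help only if it switches repeatedly.

Next I'd suspect the tips and scoring, since a blunt tip merges dimers and a double tip invents splits. Movement between scan lines makes outlines ragged, which can favour the wrong static reference, though a distinction this coarse may survive. Imaging force, which varies with lever and operator, can also pull dimers apart. Reconstitution differences come last.

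Before thawing anything, calculate each receptor's split fraction and bootstrap over receptors. If the differences exceed that uncertainty, shuffle clips from all three sets, exclude poor stretches by fixed noise and sharpness criteria, and compare blind human scores with the script, allowing an unscorable category. Splits sharing one direction suggest a double tip, while splitting that increases with scanning time suggests damage. If disagreements cluster in ragged frames, test the script on both states simulated with position and orientation jittered line by line. If it fails, consider training a classifier on such images.

Then use both remaining preparations for paired experiments, imaging before and after drug with the same tip and operator, ideally on the same receptors, with a vehicle control. Keep the free amplitude around 2 to 3 nm and the setpoint near 90%. Take many short movies across several discs, since an unpaired twenty-point difference needs roughly a hundred receptors per condition. If you fall short, report the difference within each preparation with its confidence interval.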